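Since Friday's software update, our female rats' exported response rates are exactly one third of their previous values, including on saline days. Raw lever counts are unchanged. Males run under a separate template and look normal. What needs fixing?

The rate calculation in the female template almost certainly needs fixing. Unchanged counts and an exact factor of three suggest that it now divides by three times the correct duration. The update may have reset a time setting, say from 10 to 30 minutes, or switched from one component's duration to the total for three components. If the duration is right, look for a changed scaling factor or a formula averaging one real bin with two empty ones.

Take one female session and divide its raw count by the exported rate, minding the units. That gives the duration the software is effectively using. Compare the relevant settings with the male template and a backup from before Friday, and check the event timestamps to confirm that the sessions themselves still ran for the intended time.

Correct the field in a copy of the template, then export an old session and confirm that it reproduces the original value. If the fault isn't obvious, clone the male template and enter the female settings, or calculate rates from raw counts while the vendor investigates.

Provided session timing was unchanged, you have lost no data. Regenerate everything exported since Friday, keeping the faulty files labeled separately, and recalculate any percent-of-baseline values spanning the update, since those will look like a 67% suppression.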